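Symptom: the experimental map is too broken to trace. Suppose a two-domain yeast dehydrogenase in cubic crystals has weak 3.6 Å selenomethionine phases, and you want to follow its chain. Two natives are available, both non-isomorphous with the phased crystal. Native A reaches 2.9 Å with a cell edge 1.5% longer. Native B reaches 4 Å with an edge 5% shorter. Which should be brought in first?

Use native A for cross-crystal averaging. Choosing by resolution is risky when the sharpest crystal has a distant cell and a poorer crystal has a close one. For at least one two-domain protein in a cubic form, a partner within 1–2% improves a weak map, while a sharper one about 6% smaller in edge reportedly leaves it uninterpretable. Here the sharpest native is also the closest, so the two criteria agree. Being non-isomorphous, it also brings new phase information.

Check A's multiplicity and outer-shell I/σ, and make sure that its indexing is consistent with the selenomethionine data. Draw a mask around the molecule, start from an operator that places it equivalently in both cells, and refine that operator during averaging. Extend the phases gradually towards 2.9 Å. Look for better connectivity than density modification gives alone, and revisit the hand, mask and starting phases if there is none.

A detour through native B is unnecessary. Average with A and build in A's map.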